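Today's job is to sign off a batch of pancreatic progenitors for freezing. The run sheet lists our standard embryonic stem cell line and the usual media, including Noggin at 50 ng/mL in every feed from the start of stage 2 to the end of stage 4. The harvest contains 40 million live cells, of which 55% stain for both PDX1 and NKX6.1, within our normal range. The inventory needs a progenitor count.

Counts like this arise as patterned endoderm switches on PDX1 and then NKX6.1. If BMP signaling goes unblocked along the way, those same cells can also express intestinal CDX2 and make endocrine cells poorly, so I would need to measure CDX2 inside the double-positive gate. But this sheet shows Noggin in every feed of stages 2–4, on a familiar line, so that concern does not apply. I will multiply as usual: 40 million × 0.55 gives 22 million progenitors. I can enter that number and freeze the batch.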